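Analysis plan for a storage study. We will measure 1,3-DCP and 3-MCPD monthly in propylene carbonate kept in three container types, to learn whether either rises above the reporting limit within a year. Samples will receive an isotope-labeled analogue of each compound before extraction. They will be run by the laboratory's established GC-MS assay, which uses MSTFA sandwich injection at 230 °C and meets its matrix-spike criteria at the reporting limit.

The assay will be used unchanged. Hot inlets cost sensitivity in sandwich silylation of these compounds, which respond better near 100 °C. Since laboratories' results vary, anyone building a new assay should compare raw areas at cool and hot settings on their own instrument. Here, the labeled analogues cancel proportional losses, and the passing spikes show that sensitivity is sufficient where we need it. We will therefore inject at 230 °C, quantify by isotope ratio, and flag any container type whose contents exceed the reporting limit.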